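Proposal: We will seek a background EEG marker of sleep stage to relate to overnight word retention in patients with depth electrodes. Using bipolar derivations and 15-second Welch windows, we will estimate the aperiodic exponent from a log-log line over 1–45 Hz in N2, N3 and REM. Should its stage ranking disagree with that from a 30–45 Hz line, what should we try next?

Review: Both estimates prescribe the curve's shape before seeing it. When a prescribed shape is wrong, the adjustable numbers shift to cover the difference. Memory researchers meet this when they fit a preset number of points towards which remembered locations drift: neighbouring regions get merged, and the fitted points land in the wrong places.

Your prescription is that the spectrum has no bend. Intracranial spectra generally have one, and the lower it sits, the more of the broadband range lies on the descent. Your line will steepen in N3, inviting you to link memory to an exponent change that has scarcely occurred.

I would therefore change the model before trying a third band. With a knee included, the exponent is almost level across N2, N3 and REM, matching neither line's ranking, though the evidence is still exploratory. Fit log10 P = b − log10(k + f^χ) over 1–45 Hz, and compare it with the line in each stage using the Bayesian information criterion. Flag knees outside that range. Then take knee frequency, k^(1/χ), as the primary marker for your retention analysis, expecting it to be lowest in N3.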